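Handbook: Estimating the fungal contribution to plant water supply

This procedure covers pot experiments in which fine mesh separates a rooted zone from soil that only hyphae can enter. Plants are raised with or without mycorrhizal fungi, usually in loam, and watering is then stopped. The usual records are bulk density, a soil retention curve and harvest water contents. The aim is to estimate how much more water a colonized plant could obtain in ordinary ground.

Judge both treatments against fungus-free baselines with and without mesh. Loam can lose contact with mesh as it dries, probably through shrinkage, leaving controls artificially wet. The treatment difference may therefore include water that needs no fungus to move through ordinary ground.

1. Prepare replicate 5 cm tall cores without fungus, half with horizontal mesh at mid-height. Match the pots' bulk density, because packing affects flow.
2. Saturate them, set tensiometers 1.25 cm either side of mid-height, and let the top surface evaporate. Log potentials and weigh twice daily to obtain both gradient and flux.
3. Look for a larger potential difference with mesh at similar flux, since retention curves alone may show nothing. Cover the pots' moisture range and mark any extrapolation beyond the sensors' limit. Use K = q/(Δh/Δz − 1) for conductivity, with q as half the evaporated volume per area and time, Δh as lower minus upper matric head, and Δz as sensor spacing in matching units.
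4. Sample inside and outside every compartment at harvest, because colonized plants may dry the entire pot further.
5. Translate outside water content into potential with the retention curve and take this as the upper reading. Translate the corresponding lower readings back into water contents. These predict the compartment's moisture with and without mesh.
6. Check controls against the mesh prediction to validate the calibration, allowing for replicate variation, distance and drying rate. Colonized compartments that match the no-mesh prediction can be explained by bridging alone. Only drier ones point to something more.
7. Measure retention and conductivity in intact colonized and control cores with mesh removed, comparing at both equal potential and equal water content. Mesh can mask structural benefits, so the treatment difference is no strict ceiling.

Few soils have been examined, and sand may show no barrier. Omit the correction if your cores show none over the relevant range. Label uncalibrated differences as specific to the apparatus.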